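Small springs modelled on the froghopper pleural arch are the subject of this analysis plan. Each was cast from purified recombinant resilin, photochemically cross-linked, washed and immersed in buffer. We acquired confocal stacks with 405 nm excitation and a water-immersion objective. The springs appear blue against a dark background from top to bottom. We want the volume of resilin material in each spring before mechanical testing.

We will measure volume directly from the blue autofluorescence. In natural adult arches, chitinous cuticle also emits blue at 405 nm, so resilin needs Acridine Orange staining to distinguish it. These springs were cast from purified resilin and contain no cuticle, so staining is unnecessary.

We will threshold each stack against the surrounding buffer, count the blue voxels, and multiply by pixel area and z-spacing. The water-immersion objective closely matches the buffer, so the recorded spacing stands. Repeating the count at nearby thresholds will show how precisely the volume is determined.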